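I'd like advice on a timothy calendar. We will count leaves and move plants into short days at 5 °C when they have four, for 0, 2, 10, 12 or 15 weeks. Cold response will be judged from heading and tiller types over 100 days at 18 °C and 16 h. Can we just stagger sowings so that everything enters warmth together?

Leaf counts in a chilling trial make me check whether a convenient trait is being asked to report on a different one. If so, real effects can go unseen, as when timothy ends with the same leaf total despite heading much sooner after cold.

That failure needs flowering to be inferred from leaves. Your count only matches the plants' starting stage, and you observe flowering directly at a defined daylength.

Go ahead with the usual stagger. Start the cold treatments 15, 12, 10 and 2 weeks before the common transfer, sowing each batch to reach four leaves on its start day. Time the controls to reach four leaves at transfer.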